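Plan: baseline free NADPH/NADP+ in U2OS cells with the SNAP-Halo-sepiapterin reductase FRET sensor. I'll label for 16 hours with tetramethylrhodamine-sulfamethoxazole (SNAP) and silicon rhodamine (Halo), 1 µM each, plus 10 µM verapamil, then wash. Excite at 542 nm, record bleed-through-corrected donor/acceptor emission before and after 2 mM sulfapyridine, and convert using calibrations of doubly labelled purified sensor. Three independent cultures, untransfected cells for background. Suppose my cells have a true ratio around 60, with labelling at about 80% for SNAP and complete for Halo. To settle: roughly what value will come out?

I'll start with what the incompletely labelled molecules do. The SNAP substrate carries both the donor and the sulfamethoxazole ligand, so the 20% that miss it have no donor and cannot close. They contribute only silicon rhodamine. That gives me one acceptor-only molecule for every four working sensors, which could add acceptor signal absent from my purified calibration and make the ratio read low.

How much light would they add? Silicon rhodamine peaks near 650 nm and absorbs at only a few percent of that peak at 542 nm. Direct excitation of the working sensors is already in the calibration, so the discrepancy is just a quarter of an already small term. If the sensor's midpoint is a ratio of roughly 30, about a third of it is closed at 60, giving substantial FRET. I roughly estimate a few percent extra acceptor signal, and less if my correction includes direct excitation. To halve my answer, the apparent closed fraction would have to rise from a third to a half, which is far beyond this. The stray signal matters more in the weak-FRET sulfapyridine reading, so I'd subtract it using cells labelled with Halo dye alone before normalising to that endpoint.

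Could the unlabelled molecules instead disturb the working ones? Sepiapterin reductase is a dimer, so a donor might transfer some energy to its partner's acceptor. But Halo labelling is complete, so each donor has the same acceptors nearby as in the purified protein. Closure is driven by the tethered ligand and the competition between NADP+ and NADPH, and neither depends much on the fraction labelled. Missing acceptors would be more troublesome, because they leave bright, unquenched donors, but I don't have those.

I expect a value close to 60, perhaps in the mid-50s if direct excitation goes uncorrected. The 80% SNAP labelling mainly costs me about a fifth of the useful brightness, and I would not rescale the result for it.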